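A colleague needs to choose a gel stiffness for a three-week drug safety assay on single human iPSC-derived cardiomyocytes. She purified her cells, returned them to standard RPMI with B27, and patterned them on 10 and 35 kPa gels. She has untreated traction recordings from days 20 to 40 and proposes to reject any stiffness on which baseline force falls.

She could reject a usable gel because of her medium. Cells returned to glucose start larger and stronger, then fade and die sooner, most markedly on stiff substrates.

Before choosing, she should repeat the baseline with cells that never leave purification medium: glucose-free RPMI 1640, glutamine, B27 with insulin, and 4 mM sodium DL-lactate. Changed on alternate days, it can support them from replating to day 40 without a recovery period. Because other laboratories report mixed outcomes, she should run both media at both stiffnesses, comparing survival as well as force.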